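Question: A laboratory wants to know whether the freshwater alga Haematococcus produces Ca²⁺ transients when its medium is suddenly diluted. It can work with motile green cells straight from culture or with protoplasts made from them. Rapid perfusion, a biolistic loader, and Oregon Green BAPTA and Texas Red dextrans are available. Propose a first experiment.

Model answer: Using protoplasts would mean dismantling part of the boundary at which the stimulus acts. It is unsafe to assume that less covering means more sensitivity, since a covering can transmit force as well as resist it.

In the related alga Chlamydomonas, wall-deficient mutants can be especially responsive to salt, yet apparently fail to spike on dilution, unlike most walled cells. Support for this is limited, and the wall's involvement in sensing remains a hypothesis. Haematococcus protoplasts may behave differently, but they could yield a false negative for the whole species.

Begin, then, with walled cells, borrowing the Chlamydomonas conditions provisionally. Load them, allow two hours of recovery, and select those still swimming. Switch quickly from buffer to deionized water containing 50 µM CaCl₂ while collecting 3-5 frames per second. Set the threshold near 3% above the baseline ratio for two consecutive frames, and check its false-positive rate in unstimulated cells. Protoplasts should replace walled cells only if a side-by-side test, under an identical shock that both survive, shows that they retain the response.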